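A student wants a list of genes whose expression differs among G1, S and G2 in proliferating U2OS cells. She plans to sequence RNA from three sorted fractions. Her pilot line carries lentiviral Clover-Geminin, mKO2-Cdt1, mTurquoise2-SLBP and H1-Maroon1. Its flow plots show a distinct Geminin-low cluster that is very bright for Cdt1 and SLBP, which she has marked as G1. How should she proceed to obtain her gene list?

She should rebuild the line without H1-Maroon1 and move her G1 gate off the bright cluster before making any libraries.

Question 1. What would her present gate do to the gene list?

Answer. That cluster is often rich in quiescent or senescent cells, so arrest genes could be mislabeled as G1 genes. She should collect Geminin-low cells with modest Cdt1 and moderate SLBP, then use intermediate Geminin for S and the highest Geminin for G2.

Question 2. Why rebuild the line, and how?

Answer. Permanent expression of the histone fusion can compromise U2OS growth, so even pure fractions might misrepresent normal cycling. None of her gates requires it. She should confirm the EcoRI sites, excise it, religate the purified backbone and sequence the junction before packaging, giving each vector a different resistance marker.

Question 3. What should she verify before sequencing RNA?

Answer. Support for the histone effect is slim, so she should compare both lines with parental growth. She should also check DNA content and stain a parallel culture. Low Ki67, high p21 and enlarged nuclei identify the region to exclude.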